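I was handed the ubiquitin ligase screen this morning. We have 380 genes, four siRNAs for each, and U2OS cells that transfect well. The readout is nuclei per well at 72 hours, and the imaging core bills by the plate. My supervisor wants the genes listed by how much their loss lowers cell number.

Do I need a result for each siRNA? For this list, I don't. Plating them separately in duplicate would take 3,040 wells, and I would just average them. Mixing each set of four takes 760 wells and can give an equally reproducible order.

So I'll pool at 5 nM apiece, matching our usual 20 nM total, and transfect on two different days. On each plate I'll take log2(count + 1), subtract the library median and divide by 1.4826 times the median absolute deviation, assuming most ligases do little. I'll rank on the mean of the two runs.

A third run is tempting, but it would carry the same off-target effects, which are my biggest error. That money goes to new sequences against the best candidates, tested individually.

Pools haven't won in every lab, so I'll also duplicate a subset as singles. I'll correlate both formats with averaged siRNAs from a second vendor and bootstrap the difference over genes. Both correlations will probably be low, and I'll switch only if singles are clearly better.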